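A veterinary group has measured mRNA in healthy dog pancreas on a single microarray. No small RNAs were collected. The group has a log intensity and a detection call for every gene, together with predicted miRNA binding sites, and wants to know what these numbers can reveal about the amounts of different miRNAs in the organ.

Start with a simple model in which a gene's log expression equals its baseline minus the repression it receives. Averaging over one family's targets and subtracting the background gives

shift = B − (R − R₀).

Here B is the baseline difference between those genes and the background, R is the repression due to this family, and R₀ is a reference level of repression. Other influences on the genes are absorbed into B.

An abundant miRNA can make R large and pull the shift well below zero. Scarcity, however, can only bring R down to zero. If many unshifted families already have R near zero, further scarcity adds almost nothing, and a large positive shift must come mostly from B. Raised sets do tend to have long, GC-poor 3′UTRs. This explanation is plausible but unproven. The practical rule is that lowered targets suggest abundance, while raised and unshifted targets go with similar miRNA levels.

The procedure follows from this.

1. Signals near the noise floor say little about R, so keep genes called present.
2. False targets dilute R, so use conserved seed matches.
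3. Shared seeds mean shared targets, and small averages are unstable, so analyse seed families with more than 50 expressed targets.
4. To limit B, use all expressed predicted targets as background.
5. Only negative shifts are interpretable, so apply one-sided Wilcoxon and Welch tests for lowering, and calculate targets below the background median divided by targets above.
6. Accept families supported by two measures, using p < 0.1 and a similar number of leading ratios. Label all others "no detected repression", however high their targets sit.

Because B never vanishes, expect modest accuracy. Repression of translation alone is invisible here. Check random sets, a second pancreas profile and each group's 3′UTR length and GC content. If miRNAs are later measured, compare lowered and raised families separately against unshifted families.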